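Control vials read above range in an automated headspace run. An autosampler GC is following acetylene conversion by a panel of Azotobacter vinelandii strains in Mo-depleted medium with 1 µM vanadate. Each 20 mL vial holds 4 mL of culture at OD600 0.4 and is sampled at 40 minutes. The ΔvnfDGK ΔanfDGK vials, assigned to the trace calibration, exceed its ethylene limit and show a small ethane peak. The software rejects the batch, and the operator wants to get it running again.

The likeliest fault is the expectation that this strain will be inactive. It can produce as much ethylene as its parent, with the same ethane fraction of about 0.6%. It accumulates NifDK and keeps its vanadium cofactor genes, so NifDK plausibly operates with FeV-co. Ethane alone is therefore no proof of carryover or of contaminating cells with alternative nitrogenases.

1. Reclassify the mutant as an active sample. This is the essential correction. Base background subtraction and blank acceptance limits on cell-free vials containing acetylene.
2. Recalibrate using ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL. A planning rate of 1.7 nmol/min/mL at OD600 1 gives about 170 ppm ethylene and 1 ppm ethane here. Refine the range with a pilot.
3. Check the medium preparation, since clean reagents and acid-washed glass still leave a few nanomolar Mo. Incubate Mo-starved cells in the medium for an hour, centrifuge, filter and store it in polypropylene.
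4. Exhaust cellular stores through at least three passages with ammonium and no added Mo. Wash the cells and derepress at OD600 0.3 for about eight hours.
5. Program injections of about 50 µL for ethylene and 500 µL for ethane, with Porapak N at 60°C for the latter. Verify detection of 0.3% ethane, here about 0.5 ppm. Remove any rule demanding 2–3% ethane for Mo-independent activity.
6. Add comparison vials. Mo-replete cultures should be nearly ten times as active, without detectable ethane. Mo-depleted ΔnifDK cultures should give roughly parental ethylene with about twice the ethane fraction.
7. Confirm the deletions by PCR, and immunoblot for NifDK, VnfK and VnfG.
8. Measure cellular Mo by ICP-MS, aiming below 0.7 pmol per mL at OD600 1. At roughly 0.2 nmol ethylene/min per pmol, that explains less than a tenth of the expected rate.

These planning values rest on limited evidence. Establishing FeV-co insertion would require a vanadium-free control and analysis of purified NifDK. Matching gas output also does not establish matching growth or N2 fixation.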